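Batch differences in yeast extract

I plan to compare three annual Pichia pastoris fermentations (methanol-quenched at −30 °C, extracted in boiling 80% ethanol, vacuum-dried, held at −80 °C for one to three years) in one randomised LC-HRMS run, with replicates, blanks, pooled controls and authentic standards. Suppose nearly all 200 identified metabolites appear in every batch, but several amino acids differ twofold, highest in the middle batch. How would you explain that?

My first thought is that batch and storage age are tied together here, so I should ask whether decay could produce the pattern. Dry extracts at −80 °C have very little water or molecular mobility, and most amino acids are robust even under harsher conditions. Some thiols and redox cofactors might suffer, but nearly all 200 compounds are still detectable. Age-related loss should also leave the youngest batch highest. A peak in the middle would need something extra, such as moisture entering particular tubes, so I think storage is an unlikely explanation.

Next I wonder whether the preparation suits this organism. Cold methanol quenching and boiling ethanol extraction were largely developed on baker's yeast. They rely on an envelope that mostly retains metabolites in the cold, then releases them in hot solvent as the enzymes are inactivated. Pichia is a similarly walled yeast and broadly has those properties. Some amino acids can leak during quenching, but a consistent loss cancels between batches. To create a twofold gap, two batches would have to lose half their pool relative to the third. That would take a substantial handling difference, and I would expect it to affect many small metabolites together. Unequal biomass or recovery would likewise shift most of the profile.

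That leaves the cultures themselves. Free amino acid pools respond quickly to growth rate, nitrogen supply, oxygenation and harvest timing, and twofold changes are quite ordinary between fermentations run a year apart. The randomised run and pooled controls make instrument drift a poor competitor.

I would therefore explain this as ordinary fermentation-to-fermentation variation, most likely in the physiological state at harvest, and look in the middle batch's feed, oxygen and harvest records for the particular cause. The extracts are reproducible in which metabolites they contain, but their concentrations need to be established for each batch.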